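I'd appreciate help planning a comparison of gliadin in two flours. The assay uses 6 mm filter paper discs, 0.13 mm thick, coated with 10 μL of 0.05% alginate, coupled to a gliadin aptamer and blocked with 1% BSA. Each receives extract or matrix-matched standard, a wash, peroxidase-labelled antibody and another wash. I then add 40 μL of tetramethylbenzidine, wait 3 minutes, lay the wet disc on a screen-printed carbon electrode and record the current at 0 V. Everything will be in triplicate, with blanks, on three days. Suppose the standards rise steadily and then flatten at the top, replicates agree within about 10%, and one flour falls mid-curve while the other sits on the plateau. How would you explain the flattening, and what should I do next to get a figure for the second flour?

The flattening looks like ordinary saturation, most likely of the disc's limited aptamer sites. Could paper on the electrode be capping the current instead? It would have to seriously obstruct contact, but the disc occupies under 4 μL, is porous and receives 40 μL of liquid. Any slowing of diffusion should scale standards and samples alike, and your steady rise and 10% agreement indicate consistent contact.

Saturation therefore holds, and the second flour's reading is only a lower bound. Dilute its extract, say 5-, 20- and 100-fold, in blank matrix extract and rerun it with standards. Read the dilutions that land mid-curve, multiply by their dilution factors and convert to mg/kg flour.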